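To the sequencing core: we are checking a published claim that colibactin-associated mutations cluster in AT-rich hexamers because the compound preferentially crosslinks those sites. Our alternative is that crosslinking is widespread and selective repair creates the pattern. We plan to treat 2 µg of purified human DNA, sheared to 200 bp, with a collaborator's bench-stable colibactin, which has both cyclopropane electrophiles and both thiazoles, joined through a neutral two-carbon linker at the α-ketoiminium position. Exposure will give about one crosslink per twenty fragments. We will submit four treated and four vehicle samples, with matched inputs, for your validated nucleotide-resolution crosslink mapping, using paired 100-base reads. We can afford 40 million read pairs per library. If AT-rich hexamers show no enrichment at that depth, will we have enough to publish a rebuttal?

I would first check whether depth could hide an enrichment. At one crosslink per twenty fragments, 40 million pairs would cover roughly two million crosslinked fragments per library even without selection, assuming comparable recovery. Pooled over 4,096 hexamers and four replicates, that is ample. The low dose also makes it unlikely that preferred sites would saturate and flatten the pattern.

Shearing creates frayed ends and some sequence bias, and amplification can underrepresent AT-rich DNA, but your matched inputs, vehicle samples and the validated mapping address those effects. Purified DNA lacks chromatin and repair, which is appropriate for asking about intrinsic chemical preference.

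Then there is the change that makes your compound stable. The cyclopropanes are retained, so it can crosslink, but the central α-ketoiminium is more than an unstable spacer. It carries a positive charge and can donate hydrogen bonds. Narrow AT-rich minor grooves have a particularly negative electrostatic potential, which is a major reason cationic groove binders favour them. A neutral two-carbon linker removes that charge and may change the molecule's shape as well. You may therefore have removed part of what selects the sequence while keeping what reacts with it.

I can't say that the analogue will lose the preference, since the thiazoles and overall fit could preserve some. But a flat profile would be expected both if your repair hypothesis were right and if native colibactin targeted AT-rich sites through its centre. More reads cannot separate those explanations, and neither can reaching the intended crosslink frequency.

So no, I am confident that this null would describe only the analogue and would not support a rebuttal. Before sequencing, add DNA exposed to native colibactin from live pks-positive bacteria, with a pks-negative control, at a similar crosslink frequency, and rest any challenge on that comparison.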